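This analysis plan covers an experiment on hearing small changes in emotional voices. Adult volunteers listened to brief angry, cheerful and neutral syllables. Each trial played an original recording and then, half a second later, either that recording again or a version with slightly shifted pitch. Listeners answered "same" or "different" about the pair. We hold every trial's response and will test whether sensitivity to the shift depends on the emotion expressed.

Rejecting an altered item is ambiguous when participants must retrieve its original from a studied list, because they may have noticed the change or recalled nothing. Such designs need a separately scored "similar" response. Here the original is supplied immediately before each comparison, so there is no list to search and two responses suffice.

We will calculate z[P(different | shifted)] − z[P(different | unchanged)] for each listener and emotion, where z is the inverse standard normal function, and compare emotions using a repeated-measures ANOVA.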